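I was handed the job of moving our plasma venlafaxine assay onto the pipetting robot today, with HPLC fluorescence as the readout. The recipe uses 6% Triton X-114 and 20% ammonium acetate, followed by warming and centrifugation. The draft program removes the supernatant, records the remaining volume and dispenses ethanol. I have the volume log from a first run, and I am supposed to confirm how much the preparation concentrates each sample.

I first need to know what the robot leaves behind. Its program assumes that everything under the supernatant is extract. With this much salt, though, the surfactant can form a middle band with more aqueous liquid underneath. Aspirating from above would miss that liquid just as decanting does, and changing the detector won't undo the dilution.

I'll stop a plasma tube after the spin and look, since the layering is not established for every system. If I see three layers, I'll take off the top, lower a microsyringe to the floor of the tube and slowly remove the bottom one. After a second spin to check for water, I can measure the viscous phase and add ethanol.

My theoretical factor will be plasma volume divided by that isolated volume, with the ethanol dilution applied afterwards. I can't rescue the existing log without knowing how much lower liquid it includes.

A manual syringe step is awkward on a robot, so I'll also test whether 10% salt gives two layers and enough recovery.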